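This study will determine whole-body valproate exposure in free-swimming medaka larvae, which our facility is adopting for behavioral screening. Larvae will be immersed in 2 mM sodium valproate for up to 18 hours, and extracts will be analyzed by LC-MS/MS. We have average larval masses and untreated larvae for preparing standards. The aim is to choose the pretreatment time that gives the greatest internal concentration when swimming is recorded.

The primary analysis will compare measured concentrations across time, without assuming that the longest soak gives the most drug. The model C(t) = Css × (1 − exp(−kt)) requires fixed uptake and elimination constants and cannot describe a decline.

In 6–7 dpf zebrafish, a reasonable expectation for valproate is 1–3% of a millimolar bath, with about two thirds of the one-hour level lost overnight. Support for that pattern is mixed, and medaka may differ, so we will check it in a pilot.

1. We will sample at 5 min, 30 min, 1 h, 3 h, 8 h and 18 h, because the peak time is unknown. Each pool will hold at least six larvae, and the series will run on three days.
2. Every pool will be washed for 15 seconds in 1% bovine serum albumin. Larvae dipped and immediately washed will measure carryover, which at 1% of body volume could match the signal.
3. Standards in medaka matrix will represent 2–200 µM in tissue, with the range widened if the pilot requires it. Extract concentration equals tissue concentration × pooled mass / extract volume. Overnight extracts will receive no extra dilution, as they may be as weak as the earliest ones.
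4. We will calculate µM as (ng/g) / 144.2, expressing results as valproic acid and assuming a density of 1 g/mL.
5. Each day's curve will be plotted before modeling. A plateau will be fitted only if concentrations level off and stay there.
6. If levels drop, we will examine final bath concentration, pH, larval health and metabolites. A drop alone does not demonstrate metabolism, and toxicity may contribute.
7. We will select the time with the highest reproducible level in healthy larvae. Behavior will be recorded at matching times, since effects can persist as levels fall. Results will be reported as whole-body exposure, which does not establish brain exposure.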